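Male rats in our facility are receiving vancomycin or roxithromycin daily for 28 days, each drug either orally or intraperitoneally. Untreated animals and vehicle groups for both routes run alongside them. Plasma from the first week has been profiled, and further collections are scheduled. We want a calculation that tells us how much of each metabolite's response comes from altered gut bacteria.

On a log scale, approximate each arm's response as a microbial term M plus a systemic term S. Then:

oral − injected = (M_oral − M_injected) + (S_oral − S_injected).

Even with equal systemic terms, this recovers M_oral only if M_injected is zero. Poor absorption describes movement out of the gut, and renal clearance describes where most drug goes. Neither rules out an active amount entering the intestine. Roxithromycin does enter it, and repeated intraperitoneal vancomycin can also give an oral-like profile. The zero must therefore be tested.

1. Derive expectations from each marker's origin. Bacteria make secondary bile acids, so expect decreases with both drugs, usually smaller after injection. Bacteria also remove taurine from primary bile acid conjugates. Their accumulation signals gut exposure more selectively, and is expected with oral dosing and injected roxithromycin, but not necessarily injected vancomycin. Hippuric acid should fall in all four arms.
2. Control the noise. Cholic acid can span three orders of magnitude in controls, so check group sizes against pilot variance. Sample on days 7, 14 and 28 with identical fasting and timing.
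3. Compute y = log10(value / median of concurrent untreated controls), which makes fold changes additive.
4. Fit y = treatment + day + animal + error, with animal random and the other two effects fixed. Contrast each arm with its own vehicle to remove dosing-procedure effects.
5. Divide each contrast by its standard error, and apply Ward clustering to these t-values for responsive metabolites. If an injected arm groups with oral arms and several secondary bile acids fall repeatedly, M_injected cannot be assumed zero. Report the routes separately, since subtraction could underestimate M_oral.
6. Examine kidney injury markers before assigning hippuric acid to M. It requires host glycine conjugation, and vancomycin can damage kidneys.
7. Measure fecal drug and community composition for both routes, remembering that metabolites can move while composition barely does. The supporting evidence is sparse, and biliary delivery of vancomycin remains a hypothesis.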